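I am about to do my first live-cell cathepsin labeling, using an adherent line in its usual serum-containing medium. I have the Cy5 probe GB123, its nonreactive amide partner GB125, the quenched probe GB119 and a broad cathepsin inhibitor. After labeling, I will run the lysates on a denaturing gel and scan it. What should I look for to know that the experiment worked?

Plan on seeing a strong band near 66 kDa with GB123 and also with your inactive control, GB125. Both label serum albumin with no need for a warhead, and SDS-PAGE does not remove the signal, so this band alone is no sign of failure. GB119 should show it only faintly.

Run each probe with and without inhibitor pretreatment. Success means bands at roughly 24–35 kDa that fade with inhibitor and are missing with GB125. Measure those individually, because a whole-lane total would count albumin as enzyme activity.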